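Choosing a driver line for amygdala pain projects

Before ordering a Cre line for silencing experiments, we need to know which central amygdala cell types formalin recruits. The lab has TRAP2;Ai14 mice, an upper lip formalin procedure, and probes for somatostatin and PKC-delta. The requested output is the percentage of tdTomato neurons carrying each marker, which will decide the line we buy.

1. Schedule 4-OHT about five hours after formalin, such as 15:00 for a 10:00 injection. Dosing at the one-hour Fos peak can add neurons excited by restraint and puncture, distorting the percentages and possibly the purchase. Their response fades, while formalin's continues.
2. Validate the wait before staining, because five hours is not an established optimum. Test saline and formalin at two and five hours against 4-OHT alone. Select for near-baseline saline and strong formalin labeling. Expect two hours to be too soon.
3. Provide five days of habituation, house singly from day −3 to day +1, and inject without general anesthesia. These precautions limit unrelated activation.
4. Count sides and subdivisions separately at matched levels, because facial formalin favors the right capsular division.
5. Divide each mouse's labeled density by its primary visual cortex density to correct for background, provided treatment leaves that reference unchanged. Confirm across mice that formalin exceeds saline.
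6. Calculate 100 × marker-positive tdTomato cells / all tdTomato cells per mouse. Attribute this composition to emerging sensitization, since purely acute responders may be absent.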